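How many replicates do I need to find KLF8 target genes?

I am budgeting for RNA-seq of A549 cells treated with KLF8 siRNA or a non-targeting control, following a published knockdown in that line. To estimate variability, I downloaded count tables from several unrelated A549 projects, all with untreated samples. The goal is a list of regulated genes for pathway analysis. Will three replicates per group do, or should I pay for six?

Hold the sequencing order and look up KLF8 itself in those untreated samples. Its mRNA is nearly absent from untreated A549 cells, despite the published knockdown. Any gene list would probably reflect off-target effects, which extra replicates would only make more significant.

For each control, divide the KLF8 count by the protein-coding total and multiply by 1,000,000. Repeat for the housekeeping gene TBP, which shows whether modest expression was detectable. Values consistently under roughly one part per million, with TBP clearly present, justify changing the plan. Screen other lines the same way.

Stocks differ and stimuli can induce genes, so this does not prove the publication wrong. Run intron-spanning qPCR on your A549 beside the best candidates, including positive, no-template and no-reverse-transcriptase controls. Read the raw Cts, because fold changes conceal a faint baseline. Be wary of the mid-thirties or a lag of five or more cycles behind TBP. Check protein with an antibody tested on positive and negative lysates.

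Budget replicates once a line shows clear expression, using that line's controls to estimate variability.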